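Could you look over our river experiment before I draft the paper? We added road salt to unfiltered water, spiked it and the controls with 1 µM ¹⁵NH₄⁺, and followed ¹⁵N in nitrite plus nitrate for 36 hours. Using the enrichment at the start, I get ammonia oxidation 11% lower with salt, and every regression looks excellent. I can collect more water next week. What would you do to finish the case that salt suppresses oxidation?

Use that trip to test whether salt changes how quickly your tracer gets diluted. Extra recycling of unlabeled ammonium could produce your 11% while leaving the regressions excellent. How often this happens is poorly known, so there is no correction factor to borrow.

For both salted and control water, prepare ¹⁵NH₄⁺ bottles with ordinary nitrite and ¹⁵NO₂⁻ bottles with ordinary ammonium, adding 1 µM of each. At 0, 12, 24 and 36 hours, determine nitrite and nitrate concentrations and isotopes, treating nitrate aliquots with sulfamic acid first. If you can, follow ammonium's enrichment too, and substitute its time average for your starting value.

In the ¹⁵NO₂⁻ bottles, let f be nitrite's average labeled fraction over each interval:

Ammonia oxidation = Δ[¹⁴NO₂⁻]/Δt + (1 − f) × Δ[¹⁵NO₃⁻] / (f × Δt).

Make sure label disappearing from nitrite reaches nitrate. Compare first-order constants as well if ammonium is subsaturating or unequal.

Claim suppression only if the decrease holds after correction or in the nitrite bottles. If it vanishes, unequal dilution is the likely explanation.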